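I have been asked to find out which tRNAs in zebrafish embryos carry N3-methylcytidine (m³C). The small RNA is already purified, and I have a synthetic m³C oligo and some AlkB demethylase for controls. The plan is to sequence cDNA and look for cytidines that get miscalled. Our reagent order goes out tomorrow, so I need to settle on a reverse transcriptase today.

Use ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, at 42 °C. My instinct was that an M-MuLV derivative would stall, but this one copies through m³C and misincorporates heavily there. I can expect fewer stops than with HIV-1 RT, and slightly more mismatches than with that enzyme or the m¹A-evolved RT-1306. Neither general sloppiness nor skill at m¹A tells me how an enzyme handles m³C. Support for this ranking is narrow, and other sequences or buffers could shift it, so I will count stops and mismatches on my oligo.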